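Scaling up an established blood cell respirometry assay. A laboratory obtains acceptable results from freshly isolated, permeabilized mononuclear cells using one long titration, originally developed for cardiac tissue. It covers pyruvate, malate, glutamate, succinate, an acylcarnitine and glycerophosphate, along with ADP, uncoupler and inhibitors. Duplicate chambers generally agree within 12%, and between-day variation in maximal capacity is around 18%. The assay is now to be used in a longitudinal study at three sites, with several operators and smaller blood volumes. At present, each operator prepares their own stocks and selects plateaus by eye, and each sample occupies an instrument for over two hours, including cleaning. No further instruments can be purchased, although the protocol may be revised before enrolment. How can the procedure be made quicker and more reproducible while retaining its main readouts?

I would shorten the titration, standardise the stocks and fix the analysis rules. A cardiac protocol probably includes steps you can spare. The acylcarnitine is the first candidate, since it usually adds little once the other substrates are present, and 0.5 mM octanoylcarnitine can even lower uncoupled respiration in these cells. Glycerophosphate contributes appreciably in platelets but little in mononuclear cells. Test omitting each on split samples, keeping either if it is a study endpoint. If you need fat oxidation, measure it in a parallel, coupled chamber, giving ADP and 0.1 mM malate before the acylcarnitine.

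For the routine run, I would use this order, aiming for about 45 minutes:

- Add pyruvate (5 mM), malate (2 mM) and glutamate (10 mM) together to the permeabilized cells for leak respiration.
- Add ADP (2.5 mM), then succinate (10 mM), for NADH-linked and combined phosphorylating capacity.
- Check membrane integrity with cytochrome c (10 µM), flagging increases above about 15%.
- Titrate uncoupler in three or four steps, starting near half the usual optimum.
- Finish with rotenone, then antimycin A, for succinate-linked capacity and residual consumption.

Your duplicate agreement is reasonable, so concentrate on differences between operators and sites:

- Distribute single-use frozen aliquots from central batches, making only pyruvate fresh.
- Replace judgement by eye with a shared script, such as averaging the first 60-second window that meets a drift limit after a fixed delay.
- Standardise anticoagulant, time to isolation, platelet removal and counting, and report flux ratios alongside rates per cell.
- Use one cleaning procedure, preparing the next sample meanwhile. Keep the full ethanol washes, because rotenone carries over.

Before enrolment, compare both protocols on split samples from about ten donors, judging bias and limits of agreement against preset criteria. Capacity may read higher without octanoylcarnitine, which should not count against the short protocol. Include your lowest expected cell number and recheck the permeabilizer and uncoupler doses there. Then have all operators run a shared sample, and keep each participant at one site.

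If cells are limiting, use smaller chamber volumes where supported, or one adequately loaded chamber with duplicates on every fifth sample, which also raises throughput. If the short protocol loses capacity, restore only the substrate that raises it, adding it alongside succinate, which costs no extra plateau.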